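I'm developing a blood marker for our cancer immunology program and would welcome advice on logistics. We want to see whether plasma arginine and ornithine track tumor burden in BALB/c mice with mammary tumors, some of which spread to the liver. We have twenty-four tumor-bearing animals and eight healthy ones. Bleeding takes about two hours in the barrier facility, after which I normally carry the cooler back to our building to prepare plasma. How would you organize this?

Prepare the plasma inside the facility, one mouse at a time. Two hours in an ice-filled cooler can be enough for mouse blood to show arginine below 20 µM and ornithine above 150 µM, however good the draw looked. The probable cause is arginase making ornithine and urea from arginine after collection. You could easily mistake that for depletion by the tumor.

Arrange beforehand to have a centrifuge and dry ice beside you. Ask a partner to process while you bleed, or leave enough time between animals to do both. Take blood into EDTA and start the spin immediately. Move the plasma to a fresh tube, freeze it rapidly, and enter the draw-to-freeze time on your sheet. Store it at −80°C. Because plasma retains arginase, your analyst should precipitate the proteins as soon as it thaws.

If facility rules force a delay, test it before the main collection. The artifact is supported only by preliminary observations, and its speed and dependence on strain are unsettled. Halve draws from several healthy and several tumor-bearing mice, spinning one half at once and holding the other for the longest time you anticipate. Tolerate the delay only if the halves differ by much less than the tumor effect you care about.

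Giving every tube the same wait will not necessarily cancel the error. Injured livers release arginase, so mice with metastases could lose more arginine in the cooler. Measure alanine aminotransferase and plasma arginase activity to gauge that danger, without treating normal values as proof of preservation.

When results arrive, plot each mouse. Arginine is ordinarily the higher of the two, so question any steep inversion that leaves their sum about the same. Calculate arginine/(ornithine + citrulline) as well, which means adding citrulline to your panel. Healthy chow-fed mice sit near 0.8, and mishandled samples can drop below 0.1. These checks cannot establish where conversion happened. For any held sample, validate against promptly separated plasma or collect again, and do not apply a blanket correction.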